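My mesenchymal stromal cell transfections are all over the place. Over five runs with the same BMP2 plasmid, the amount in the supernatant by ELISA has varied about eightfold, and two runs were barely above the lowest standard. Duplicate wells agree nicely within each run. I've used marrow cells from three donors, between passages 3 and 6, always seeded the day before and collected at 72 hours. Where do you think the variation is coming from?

My best bet is the cells, with donor and passage changing how well they transfect. Marrow stromal cells differ considerably between donors and often transfect worse as they slow down by passage 5 or 6. Confluence at transfection is next, followed by complex preparation. Your tight duplicates argue against pipetting within runs.

First, list the five results by donor, passage and plasmid prep. Then transfect all three donors side by side at passage 3 or 4, using one master mix and counted cells at about 70% confluence. Add a late passage if you can, plus parallel GFP wells. If BMP2 tracks the GFP percentage, delivery is the problem. If GFP is similar, look at cell number and secretion. If all donors agree, suspect passage or day-to-day handling.

Recovery could also contribute, because BMP2 sticks to matrix and plastic. Use low-binding tubes, a fixed medium volume and single-thaw aliquots, and rerun any saved supernatants on one ELISA plate to check for assay drift. Your two lowest values are imprecise, so the eightfold figure is approximate.

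From then on, bank early-passage cells, keep to one serum lot, normalise to cell number and compare treatments within each donor. If a donor stays poor, try nucleofection or BMP2 mRNA.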